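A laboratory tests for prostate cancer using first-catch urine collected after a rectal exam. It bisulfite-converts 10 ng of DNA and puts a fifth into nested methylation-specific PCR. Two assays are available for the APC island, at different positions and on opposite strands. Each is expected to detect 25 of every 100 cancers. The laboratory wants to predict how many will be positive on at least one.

Begin with the molecules. At 3.3 pg per haploid genome, 2 ng holds about 600 copies of each target before losses, and few come from tumor, even after the exam. Fragmentation unlinks the regions, and conversion makes the strands distinct templates. Each assay therefore makes its own draw, so uniform methylation does not imply a combined count of 25.

If the draws are independent and detect a and b of N cases, both miss with probability (1 − a/N)(1 − b/N). The expected number detected is then U = a + b − ab/N, here about 44.

Heavy shedders tend to be positive twice, pulling the total toward the larger single count, M. Retaining a fraction k of the gain gives M + k(U − M). With k = 0.7, expect about 38. Controls also get two chances to amplify, so apply the same formula to false positives.

The value 0.7 is empirical and thinly supported. Estimate it from a pilot's combined count C as (C − M)/(U − M). Sampling itself remains an unproven explanation. If it dominates, repeating one assay on a fresh aliquot should add about as many cases.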